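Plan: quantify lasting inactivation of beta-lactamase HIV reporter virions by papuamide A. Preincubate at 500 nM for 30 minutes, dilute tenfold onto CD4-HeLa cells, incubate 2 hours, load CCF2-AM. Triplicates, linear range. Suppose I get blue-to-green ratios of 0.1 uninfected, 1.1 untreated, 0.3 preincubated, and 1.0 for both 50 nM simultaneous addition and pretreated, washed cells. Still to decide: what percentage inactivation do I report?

Let's first remove the background ratio of 0.1. That leaves 1.0 for untreated virus, 0.2 for preincubated virus, and 0.9 for each of the two drug controls. Since we are in the linear range, preincubation has lowered the entry signal by 80% overall.

Now we ask whether drug carried onto the cells could explain that. Diluting 500 nM tenfold leaves up to 50 nM in the well, and this would need to block most entry by itself to mimic inactivation. We have tested exactly that concentration by simultaneous addition, and it costs only 10%. Carry-over is therefore much too small, and we can divide it out.

We might also wonder whether a membrane-active peptide harms the cells or interferes with dye loading. The simultaneous control gives the cells the same exposure, and the pretreated, washed cells also retain 90% of the signal, so a cellular effect cannot account for the drop either.

Using the matched 50 nM control, we get 1 − (0.3 − 0.1)/(1.0 − 0.1), or 78%. We should report about 78% inactivation after 30 minutes at 500 nM, corrected for background and carry-over, and can give the 80% reduction against untreated virus alongside it. Here, lasting means that the loss of entry competence persists through tenfold dilution and the two-hour assay.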